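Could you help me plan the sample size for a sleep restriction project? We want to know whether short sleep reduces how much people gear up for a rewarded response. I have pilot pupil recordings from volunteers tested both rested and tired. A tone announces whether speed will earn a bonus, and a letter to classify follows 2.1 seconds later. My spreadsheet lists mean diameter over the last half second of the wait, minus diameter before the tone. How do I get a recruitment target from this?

Go back to the traces first, because your spreadsheet could have you powering the project on an insensitive outcome. Preparation appears to arrive just in time, so the sluggish pupil has gained little size by the letter, even when its rate of growth already differs.

Pool all cleaned trials and fix a window from the start of the final rise, around 700 ms before the letter, to 300 ms after it. Stop at 200 ms if the letter could evoke a light reflex. For each person, session and bonus condition, fit the average diameter p against seconds t: slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)².

Calculate bonus minus no-bonus slope, then rested minus tired. Use the standard deviation of these scores and the smallest change you care about in a paired power calculation.

The window is provisional, so check linearity and repeat the calculation with slightly shifted edges. Register size as secondary, and acknowledge that arousal may contribute to slope.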